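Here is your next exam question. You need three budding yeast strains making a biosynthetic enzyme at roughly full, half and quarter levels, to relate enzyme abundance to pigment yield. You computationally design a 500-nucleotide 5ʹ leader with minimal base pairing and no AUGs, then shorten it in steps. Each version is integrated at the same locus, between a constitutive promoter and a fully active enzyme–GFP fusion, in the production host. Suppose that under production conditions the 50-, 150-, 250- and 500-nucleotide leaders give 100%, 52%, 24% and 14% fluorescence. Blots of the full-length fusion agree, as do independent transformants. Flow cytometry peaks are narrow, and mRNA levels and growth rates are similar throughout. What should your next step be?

You need roughly full, half and quarter expression, and the 50-, 150- and 250-nucleotide leaders give 100%, 52% and 24%. What matters now is whether anything about how you got those levels could distort their relationship to pigment yield.

Fluorescence is a good proxy for enzyme only if the GFP remains attached to a working protein. Cleavage or initiation within the coding sequence could break that link, but the full-length band follows the fluorescence and the fusion is fully active. You also measured it in the production host under production conditions, so the calibration doesn't have to survive a change of setting.

An average of one half could conceal a mixture of bright and dark cells, which would matter if yield responds nonlinearly to enzyme. The narrow cytometry peaks argue against that. Agreement among independent transformants makes a stray mutation or extra integrated copy unlikely, and similar growth rates give little reason to suspect unequal burden.

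The steep decline is a little surprising for leaders designed to be easy to scan. With similar mRNA levels, it points towards translation. Removing AUGs doesn't exclude initiation at near-cognate codons, and predicted lack of pairing doesn't guarantee an unfolded RNA in the cell. You therefore couldn't claim that length itself causes the decline, or that ribosomes fall off while scanning.

But your experiment needs neither claim. Each of those mechanisms would leave the pathway with less of the same enzyme. An upstream start that added a targeting extension could matter, but the blots as described give no hint of a second product. Dissecting the leader or rebuilding the series with different promoters would be unlikely to change your choice of strains.

Go ahead and measure pigment yield in the 50-, 150- and 250-nucleotide strains, using your independent transformants as biological replicates. Read fluorescence from the same cultures at harvest, so that you plot yield against measured abundance. I am confident these strains suit the purpose, although yield may well fall less than proportionally if another step limits the pathway.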